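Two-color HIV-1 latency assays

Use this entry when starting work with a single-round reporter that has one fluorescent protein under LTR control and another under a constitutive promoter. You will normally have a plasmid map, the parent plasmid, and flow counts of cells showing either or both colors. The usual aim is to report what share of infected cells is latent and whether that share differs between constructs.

1. **Locate the constitutive cassette.** This matters most. An insertion within env falls between the tat/rev coding exons and can lower their RNA by tenfold or more. Scarce Tat limits transcription, and scarce Rev limits export of Gag-linked reporter RNA. Both look like latency.

2. **Place it downstream of both second exons.** Use the env/nef junction and give up Nef. Inactivate env by a separate internal deletion. Retain the splice sites, Rev response element, polypurine tract, and 3′ LTR, which the reporter needs.

3. **Transfect reporter and parent side by side.** Measure spliced tat/rev by RT-qPCR, normalized to gag, and then tat and rev individually. Even downstream insertion can reduce rev RNA and Vpr.

4. **Compare at matched total infection.** Latency drops with increasing dose, probably because multiple proviruses provide more Tat. Across a titration, calculate active fraction = double-positive cells / all constitutive-marker-positive cells. Plot this against total infection and compare overlapping ranges by Deming regression, because both axes are noisy.

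5. **Follow activated primary cells past five days.** Early silence often resolves by itself with a downstream cassette.

6. **Provide Tat and Rev separately in trans.** This distinguishes the two shortages. Tat should raise the active fraction and flatten its dose dependence, while Rev mainly restores output after stimulation.

7. **Test ordinary stimulation.** A poor PMA and ionomycin response with low tat/rev RNA suggests a defect. Activators combined with histone deacetylase inhibitors can override Tat deficiency, so their success does not validate a construct.

8. **Record these checks for every backbone.** The guidance rests on few reporters, and outside results are mixed. Intron length and promoter interference have not been separated, so a size-matched insert is unproven. Nef loss may matter in primary cells. If you need Nef, validate the design that retains it against its parent before interpreting latency.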